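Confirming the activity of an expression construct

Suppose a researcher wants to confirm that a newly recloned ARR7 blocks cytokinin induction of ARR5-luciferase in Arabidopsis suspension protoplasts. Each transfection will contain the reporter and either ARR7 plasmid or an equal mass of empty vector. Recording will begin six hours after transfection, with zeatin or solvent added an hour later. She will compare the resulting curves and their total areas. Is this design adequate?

This assay loses much of its induction when the cells rest overnight, but her recording begins at six hours. The reporter's modest response is often enlarged by co-transfecting ARR2, and an unknown candidate should be scored with and without it. Here, however, the protein is ARR7, which blocks induction of the reporter alone and fails to block it when ARR2 is added. Extra ARR2 would conceal the very activity she wants to confirm. Comparing curves and total areas also catches inhibition that a small treated-minus-mock difference can miss. She should run the experiment as designed.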